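A soil pellet separated in dense sodium iodide solution comes out full of salt. Rinsing it also removes organic carbon, probably by dispersing particles and dissolving organic matter. Soils lose unequal amounts, so comparisons between them shift.

In a migration assay, cells crawl through a membrane and are counted on its underside. During long runs some fall off, and a drug that loosens their grip can seem to block migration. In both cases, the amount that reaches the measurement depends on the sample being judged.

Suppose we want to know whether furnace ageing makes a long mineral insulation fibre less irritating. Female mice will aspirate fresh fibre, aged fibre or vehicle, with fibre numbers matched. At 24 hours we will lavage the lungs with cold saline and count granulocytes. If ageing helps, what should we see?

This count also depends on a transfer, and anything that hinders transfer in one group lowers that group's total. Granulocytes remaining in the lung correspond to the rinsed-off carbon and the fallen cells, although here the missing material stays behind.

We might expect fewer granulocytes with aged fibre, but worse injury could give that result too. Lavage can understate inflammation from long mineral fibres enough to reverse a ranking, possibly because congested regions return few cells. There is no discarded liquid to assay, so examine the tissue.

1. Before dosing, assign separate histology mice to every group, including short-fibre and long-fibre controls.
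2. At 24 hours, instil their unlavaged lungs with 10% formalin. Stain 4 μm sections of every lobe with haematoxylin and eosin.
3. Score coded slides for infiltrates, early granulomas and interstitial thickening.
4. Credit ageing with a benefit if counts and lesions both decline. If counts fall but lesions are severe, report both and leave the order unresolved.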